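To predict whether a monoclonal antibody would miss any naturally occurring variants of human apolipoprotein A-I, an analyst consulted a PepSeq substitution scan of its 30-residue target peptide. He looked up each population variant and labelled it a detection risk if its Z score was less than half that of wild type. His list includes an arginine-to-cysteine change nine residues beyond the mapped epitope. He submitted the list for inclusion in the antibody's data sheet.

That entry does not yet justify a warning. PepSeq enrichment usually falls when a lone cysteine is introduced anywhere, despite the intuition that dimers should bind better. This rests on few antibodies, so calculate the median variant-to-wild-type Z ratio for the other flanking cysteines. If this variant is similar, its drop says nothing specific about that arginine. Reconsider the remaining flanking entries too, because other replacements swing scores both ways without a consistent amino acid pattern. Test the full-length variant proteins in the intended assay before claiming missed detection.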